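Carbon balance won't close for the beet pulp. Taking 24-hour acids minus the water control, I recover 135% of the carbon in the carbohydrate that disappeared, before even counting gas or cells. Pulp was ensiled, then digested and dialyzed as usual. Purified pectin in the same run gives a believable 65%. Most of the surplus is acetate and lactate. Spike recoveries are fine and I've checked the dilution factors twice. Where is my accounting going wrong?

Most likely you're counting lactate and acetate from the silage that survived dialysis, which a water control can't correct for. Measure time-zero samples and subtract each bottle's starting acids before subtracting the control's change. If you have none, assay stored dialyzed pulp, scale to the amount per bottle and add the medium and inoculum's acids. Longer dialysis with more water changes may help, but still measure time zero.

If starting acids are low, check that your carbohydrate assay includes uronic acids, since neutral sugar methods miss much of the pulp's pectin and understate what disappeared.

Beet pectin also carries acetyl esters that survive dialysis and are released as acetate, though they can't explain the lactate. Saponify some pulp in 0.2 M sodium hydroxide for two hours, measure the extra acetate and count it as input carbon.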